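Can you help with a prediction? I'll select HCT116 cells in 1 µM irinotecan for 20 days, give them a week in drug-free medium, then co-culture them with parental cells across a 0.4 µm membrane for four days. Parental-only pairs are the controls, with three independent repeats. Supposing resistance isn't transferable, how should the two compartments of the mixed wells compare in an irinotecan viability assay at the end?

Your viability assay will report something like ATP or reducing activity, which reflects the number and metabolic state of the cells left after treatment. The membrane passes soluble factors and small vesicles but keeps the cells apart, so without transfer each compartment should reflect its own history.

The first thing that could hide a difference is reversion, since the selected cells will have spent eleven days without drug. Some of their tolerance may be reversible, but the curves would only coincide if nearly all of it disappeared. Twenty days of selection can enrich heritable traits that last through several divisions, so I think partial retention is likelier than complete loss. Assaying selected cells kept alone, at the start and end of co-culture, would measure any fading.

Growth differences could also imitate resistance, because irinotecan mainly kills cells replicating their DNA. Selected cells that still grow slowly may look more tolerant, which could affect the size of the gap but would tend to preserve its direction. For the parental cells to shift, their partners would have to change their growth substantially, which is unlikely in adequately fed, subconfluent wells. Drug carried over from selection should likewise be negligible after a week of washout with medium changes. Replate both compartments at equal density and normalise each to its own untreated wells.

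I would expect the two compartments to remain different. The selected cells should retain higher viability at intermediate irinotecan doses and a higher IC50, although the size of that shift can't be predicted from the schedule. Their parental partners should stay sensitive, with a curve matching cells from the same position in the parental-only pairs. Evidence of transfer would be a rightward shift of the co-cultured parental cells relative to those controls, rather than simply a narrower gap between compartments.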